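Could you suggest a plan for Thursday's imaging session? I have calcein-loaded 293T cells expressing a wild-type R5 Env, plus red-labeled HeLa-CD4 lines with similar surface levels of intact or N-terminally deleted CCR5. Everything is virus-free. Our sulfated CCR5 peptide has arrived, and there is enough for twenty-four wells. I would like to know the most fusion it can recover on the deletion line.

Put 200 μM peptide in as you combine the cells, and hold them for two hours at the warmest temperature that still prevents their fusion, about 27°C. Reserve 18°C for the intact line. Then warm to 37°C for two hours, peptide included, and image.

The deleted receptor appears to engage slowly and only after peptide binds, so late dosing wastes the hold, while immediate warming probably inactivates Env too soon. Either can cost you severalfold. Your Env's timing may differ, so try longer holds before calling the recovery maximal.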